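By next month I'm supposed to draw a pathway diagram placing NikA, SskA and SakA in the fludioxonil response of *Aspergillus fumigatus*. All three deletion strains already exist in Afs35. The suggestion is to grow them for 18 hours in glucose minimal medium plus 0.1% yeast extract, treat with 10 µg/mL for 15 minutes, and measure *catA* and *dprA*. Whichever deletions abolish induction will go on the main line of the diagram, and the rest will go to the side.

That rule could push NikA off the line unfairly. At this dose, induction needs SskA and SakA, but ΔnikA keeps part of it. At 0.1 and 1 µg/mL, ΔnikA loses the response while wild type retains it. My diagram would depend on which concentration I happened to pick.

So I'll give wild type and all three deletions vehicle, 0.1, 1 and 10 µg/mL, adding later harvests to look for delayed induction. I'll measure SakA phosphorylation too, since lost transcripts alone can't give an order. Each strain needs comparing with its own vehicle and with untreated wild type, because ΔnikA starts with extra phosphorylation. Growth can't substitute, as ΔsskA and ΔsakA remain as sensitive as wild type.

It's tempting to draw a second input at or above SskA, but that's only a possibility. NikA might simply speed up or sensitize one response. Also, the high-dose need for SskA and SakA applies to strains that still have NikA.

I'll place NikA using the lower doses that activate wild type, and mark the leftover high-dose response with a question mark.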